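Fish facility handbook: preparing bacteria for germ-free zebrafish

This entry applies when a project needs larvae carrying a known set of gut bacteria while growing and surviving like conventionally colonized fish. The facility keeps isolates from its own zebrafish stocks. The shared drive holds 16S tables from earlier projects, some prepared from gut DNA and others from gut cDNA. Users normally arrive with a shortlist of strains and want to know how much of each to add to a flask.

1. **Take proportions from a DNA table.** If none fits your stock and larval age, extract total DNA from replicate gut pools with a bead-beating soil kit and sequence V3–V4. The cDNA tables look attractive because they seem to represent living bacteria. However, you will dispense cells, and rRNA per cell varies with taxon and growth state. RNA can overstate the leader or favour a different one. Wrong ratios can make otherwise helpful strains worse than no bacteria.

2. **Match the dominant genera to facility isolates and calculate shares.** A share is the member's mean relative abundance divided by the total for all members chosen. Omitting taxa raises the leader's share, so include more members if it lands far above the surveyed range.

3. **Set the total dose by plating what the larvae normally feed in.** Here that means rearing water with its food. Sequencing percentages cannot supply a viable count, and an insect dose may not transfer to fish.

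4. **Grow strains apart, equalize their viable densities in nutrient-free buffer, and mix by share.** Volume fractions then equal viable-cell fractions, and the buffer limits further growth.

5. **Run natural-community and germ-free controls.** Compare survival and weight, with the flask as the replicate because its larvae share their water. Survival below the germ-free level means that the mixture is doing harm. Hatching can look normal despite a harmful mixture.

6. **Plate survivors' guts.** The starting ratios may persist, so do not assume that the fish will rebalance them. When larvae fare poorly, lower the dominant member before changing strains.

Do not skip the last two steps. The recipe evidence is thin and comes from insects, findings vary among labs, and DNA has its own dead-cell and copy-number biases. Confirm each mixture in our fish before routine use.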